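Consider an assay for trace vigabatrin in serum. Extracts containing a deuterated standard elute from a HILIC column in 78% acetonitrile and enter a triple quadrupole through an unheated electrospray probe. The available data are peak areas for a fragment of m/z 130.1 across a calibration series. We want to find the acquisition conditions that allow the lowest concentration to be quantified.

Let P be the intensity of [M+H]⁺ and A that of [M+ACN+H]⁺, at 171.1. Defining T = P + A and R = P/A gives

P = TR/(1 + R) and A = T/(1 + R).

Tuning for total signal assumes that R stays constant. Yet more nebulizing gas and faster LC flow can push R toward zero, probably partly through incomplete desolvation. Then P ≈ TR, which can vanish while T rises, whereas A ≈ T. One transition cannot separate T from R.

We must therefore measure P and A in on-column scans while varying both flows. Declustering may fail to restore P, so if R remains well below one under strong drying, select 171.1 and monitor skeletal fragments.

The labeled standard should share the factor 1/(1 + R). Dividing by its adduct's area cancels that factor, so calibrate on this ratio at fixed settings.

Fragment yield and noise also matter, so the quantification limit need not improve by 1/R. Roughly sixfold is a guide for tranexamic acid, on narrow evidence. For vigabatrin, test both precursors in low-level spiked serum and keep the better one.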